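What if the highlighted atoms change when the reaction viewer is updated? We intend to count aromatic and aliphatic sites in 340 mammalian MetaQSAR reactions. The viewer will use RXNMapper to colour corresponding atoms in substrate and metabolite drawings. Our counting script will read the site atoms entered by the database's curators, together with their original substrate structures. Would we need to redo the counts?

No, the counts would stand. Software that pairs atoms affects results when sites are inferred from its pairings. Used that way on MetaQSAR, RXNMapper reproduces expert sites exactly in about half of reactions, compared with two thirds for alignment of the largest common substructure.

Your script takes its sites straight from the curators, so the pairing never enters the calculation. Different colours in the viewer cannot alter those entries or turn an aromatic site into an aliphatic one. Keep the viewer and count the curated sites as planned.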